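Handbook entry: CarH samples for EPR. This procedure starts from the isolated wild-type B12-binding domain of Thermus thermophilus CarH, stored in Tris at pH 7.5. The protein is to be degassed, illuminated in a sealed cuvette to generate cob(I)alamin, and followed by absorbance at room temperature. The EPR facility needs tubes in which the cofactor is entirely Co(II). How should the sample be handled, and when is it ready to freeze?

Use the Tris stock as it is. Without oxygen, Co(I) in this domain turns into Co(II) faster in Tris than in phosphate. That calls for a buffer exchange when an experiment needs Co(I) to persist, and for a buffer comparison when someone wants to credit the lifetime to the protein alone. These tubes are meant to contain Co(II), so the faster conversion is useful, and phosphate would only lengthen the wait.

1. Degas the protein in Tris under dim red light. The cofactor is light sensitive, and the reaction should start only once oxygen has been removed.
2. Fill and seal the cuvette in the glovebox, and leave the EPR tubes there to lose their oxygen. Air admitted at any stage can change the cobalt state that you collect.
3. Record a spectrum before illumination. This gives you a reference for the later changes.
4. Illuminate the sample and note the time. Light generates the Co(I) from which the product forms.
5. Leave the cuvette at room temperature for about an hour. The wild-type domain needs roughly that long to convert completely in Tris.
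6. Take spectra during the wait, watching Co(I) fall at 388 nm and Co(II) rise at 475 nm. Continue until the Co(I) feature has gone and both readings are steady, because freezing early would trap a mixture.
7. Transfer the sample anaerobically to the tubes, cap them and freeze them. This holds the product until it can be measured.
8. Write down the buffer, its concentration, the pH, the temperature and the waiting time. The timing belongs to those conditions, and the next person will need them to repeat it.

Stay in Tris throughout, and freeze as soon as the spectrum shows complete conversion.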